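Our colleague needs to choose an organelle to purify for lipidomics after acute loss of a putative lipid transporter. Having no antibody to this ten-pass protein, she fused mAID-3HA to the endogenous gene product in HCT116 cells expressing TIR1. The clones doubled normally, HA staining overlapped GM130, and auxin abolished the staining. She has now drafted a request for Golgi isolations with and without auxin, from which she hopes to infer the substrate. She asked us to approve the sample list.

The isolations should wait until a line carrying only 3HA supports the choice of organelle. A degron fusion can pile up in the Golgi while a barely visible fraction reaches its workplace and sustains growth. If that happened here, she would purify the wrong membranes and might mistake an indirect lipid change for the substrate. Loss of staining with auxin establishes only that the signal comes from the fusion. More clones, or fractionation of these cells, would repeat any misplacement.

She should build the 3HA knock-in from the same parent, keeping the guide, arms, linker and untranslated region unchanged. Co-staining that line with compartment markers across the cell cycle will identify the candidate organelle.

Next, she should stain both lines together without auxin, including Golgi and endoplasmic reticulum markers. The measure for each cell is background-corrected HA within a marker mask divided by background-corrected HA in the whole cell. A shift matters if it exceeds the spread among clones. Longer exposures may uncover a minor delivered pool. A shared blot, read with the tag masses in mind, will show whether the proportions of full-length and shorter forms have changed.

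Where the lines conflict, the small tag provisionally decides what to purify. A second tag position or fractionation proteomics of untagged cells should test that choice, particularly if 3HA also stains early secretory compartments.

Her existing line can still supply the depleted samples if it behaves normally untreated, loses the protein efficiently and is rescued by a copy without the degron. An independent knockdown should reproduce the phenotype. Failing that, she needs another degron position or depletion system. The sample list should also include parental cells with and without auxin, since healthy degron cells can have altered lipids before treatment.

Nobody knows how often such misplacement occurs in mammalian cells, so the Golgi may yet prove correct.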